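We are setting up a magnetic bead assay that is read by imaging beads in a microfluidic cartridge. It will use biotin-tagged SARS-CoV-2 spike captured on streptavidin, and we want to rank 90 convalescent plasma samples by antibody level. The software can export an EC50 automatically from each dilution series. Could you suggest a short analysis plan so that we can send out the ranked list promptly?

A list sorted straight from that export could tie a faint sample with one a hundred times brighter, because EC50 ignores plateau height. This probably explains its poor ranking on anti-His spike Luminex assays, where signal performs well. Check whether your cartridge behaves similarly. Titrate about 20 weak to strong plasmas in duplicate and inspect the unscaled curves. Drop poor fits and prozone-suppressed points, then calculate Spearman correlations against an independent quantitative assay for EC50, curve area and 1/100 signal over antigen-free beads. Sort your list by a measure that agrees well.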